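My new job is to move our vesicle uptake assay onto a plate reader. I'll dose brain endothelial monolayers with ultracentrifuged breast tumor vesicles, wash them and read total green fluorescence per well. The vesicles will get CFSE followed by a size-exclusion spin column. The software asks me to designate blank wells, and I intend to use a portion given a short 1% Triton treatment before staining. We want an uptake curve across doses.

Whatever those wells contain will be deducted from my whole curve. Under the microscope, 231-Br vesicles processed like this still leave puncta on cells with no evident loss of brightness, so my curve could be flattened too.

First I'll compare mock and Triton eluates for particle numbers, fluorescence and electron microscopic appearance, then image and read equal volumes on replicate monolayers. If signal remains, extra detergent and time are worth a try, subject to the same test. Until those wells read like dye alone, I'm keeping them out of the blank field and plotting "cell-associated CFSE-labeled material."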